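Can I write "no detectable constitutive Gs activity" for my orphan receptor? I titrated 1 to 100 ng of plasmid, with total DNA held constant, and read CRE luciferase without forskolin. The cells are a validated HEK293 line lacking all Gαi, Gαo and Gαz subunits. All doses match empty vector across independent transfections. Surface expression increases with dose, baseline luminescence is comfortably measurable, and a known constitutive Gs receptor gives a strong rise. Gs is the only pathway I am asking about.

Yes, that wording fits your data.

A flat CRE titration is ambiguous when a receptor can activate Gs and Gi together. Stimulation and inhibition of adenylyl cyclase can then offset each other at every plasmid dose, even with good expression and working controls. In ordinary cells, you would resolve that by varying forskolin and disabling each pathway separately.

Your line has no Gαi, Gαo or Gαz, so the opposing arm is already gone. Pertussis toxin would have nothing relevant to uncouple, and a high-forskolin condition would be looking for inhibition that these cells cannot deliver through Gi. You also measured at low background, where Gs is easiest to see, and your positive control shows that the route from Gs to luciferase works.

Analyze it the usual way. Divide receptor luminescence by matched empty-vector luminescence within each transfection, then plot the ratios and their uncertainty against DNA dose, alongside surface expression and the positive control. Name the cell line in your conclusion, and keep the claim to ligand-independent Gs activity over the expression range you tested.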